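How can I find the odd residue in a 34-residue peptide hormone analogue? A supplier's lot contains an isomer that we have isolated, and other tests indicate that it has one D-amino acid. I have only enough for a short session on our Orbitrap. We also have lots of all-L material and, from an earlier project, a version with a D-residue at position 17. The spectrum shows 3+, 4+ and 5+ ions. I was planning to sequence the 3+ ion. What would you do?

Use your position 17 standard to choose the precursor charge before touching the unknown. Fragment masses are identical between epimers, so you need an intensity difference, and some charge states don't produce one. The lowest charge sounds attractive because its protons are less mobile, yet 3+ can give a beautiful ladder with no site information where 4+ reveals the site. The reason is unknown, and all-L material alone cannot tell you which charge works.

1. Run the known epimer and the all-L peptide by HCD at each abundant charge, starting at 20% normalised collision energy. Collect about twenty spectra per sample under identical conditions.

2. Match b and y ions within 10 ppm, keeping fragment charges separate. Divide each intensity by the sum of all matched fragments in that spectrum.

3. For each doubly charged y ion, calculate ΔI = mean normalised epimer intensity − mean normalised reference intensity, and run a t-test on the replicates. The b ions and triply charged y ions tend to tell you much less.

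4. Choose the charge giving a clear gain near y17 or y16, which arise one and two bonds C-terminal to your known site. Adjust the energy within about 15–30% for the best contrast, which may not coincide with the most signal.

5. Verify that independent all-L runs give ΔI near zero.

6. Run the unknown at those settings and plot ΔI along the chain. If the strongest significant increase is at y(n), the candidates are residue 34 − n and the one before it. Report about three residues around them, and confirm with a synthetic epimer if possible.

Keep the fraction pure, because all-L contamination weakens the change. Expect to detect only sites in roughly the middle third, so a flat result doesn't rule out a D-residue. The approach rests on one peptide and one instrument, which makes your own standard especially valuable.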